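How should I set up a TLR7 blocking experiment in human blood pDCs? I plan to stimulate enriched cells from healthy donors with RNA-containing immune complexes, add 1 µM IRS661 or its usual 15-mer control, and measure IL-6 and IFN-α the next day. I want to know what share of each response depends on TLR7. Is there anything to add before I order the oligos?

Most people would simply compare IRS661 with the 15-mer. However, in mouse bone marrow pDC cultures, 1 µM of that control induces IL-6 and some IFN-α by itself and boosts IL-6 responses to polyU or influenza, while barely changing agonist-driven IFN-α. Whether human cells react similarly is an open question.

Order a fully phosphorothioated IRS661 scramble as your first candidate, though it needs testing too. Compare vehicle, 15-mer and scramble at 1 µM, with and without immune complexes, measuring both cytokines at 24 hours. Keep the scramble only if it matches vehicle everywhere.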